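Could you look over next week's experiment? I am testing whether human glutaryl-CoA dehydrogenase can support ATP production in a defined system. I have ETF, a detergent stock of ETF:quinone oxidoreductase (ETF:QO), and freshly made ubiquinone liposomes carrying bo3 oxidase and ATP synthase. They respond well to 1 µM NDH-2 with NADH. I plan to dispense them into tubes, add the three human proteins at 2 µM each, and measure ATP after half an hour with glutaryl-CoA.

Make new vesicles first. ETF:QO added afterwards transfers electrons but can impair ATP synthesis from roughly 0.5 µM, probably through proton leak, even when NDH-2 is tolerated. Add ATP synthase, bo3 oxidase and then ETF:QO to liposomes in 0.5% cholate. After 15 minutes at 4 °C, desalt and pellet them. Supply ETF and dehydrogenase in the assay, and count only gramicidin-sensitive ATP. Because the evidence comes from bacterial enzymes, confirm that your vesicles make as much ATP from NDH-2 and NADH as a batch without ETF:QO.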